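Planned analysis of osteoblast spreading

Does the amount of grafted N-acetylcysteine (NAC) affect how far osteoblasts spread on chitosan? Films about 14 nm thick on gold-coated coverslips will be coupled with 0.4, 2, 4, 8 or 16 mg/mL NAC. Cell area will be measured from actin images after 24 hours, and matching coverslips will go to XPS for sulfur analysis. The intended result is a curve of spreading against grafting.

Only intact coatings will enter the curve. Coupling at 8–20 mg/mL thins these films, and the sulfur surge from 12 mg/mL upward likely reflects partial chitosan loss. A regression on total sulfur could therefore credit NAC with the cells' response to a damaged surface.

All couplings will use 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES (pH 6.5, 37 °C, 1 h). Before seeding, we will exclude any condition whose ellipsometric thickness falls below that of buffer-only coverslips. This criterion catches the thinning at 8 mg/mL, which the sulfur spectrum misses. A gold-bound sulfur peak at 162 eV, or gold clearly above the low-NAC trace, will also exclude a condition.

Coverslips given EDC and sulfo-NHS without NAC will provide the zero-loading group and reveal the reagents' own thickness gain, about 3 nm, which could obscure loss.

Mean cell area per coverslip will be regressed on the 164–165 eV free-thiol signal. We will allocate cells for the primary comparison to the controls and the 0.4, 2 and 4 mg/mL groups.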